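Skin lesions in an OX40-Cre mouse are easily misread as proof of a T cell disorder. The line is used to remove genes from activated and regulatory T cells, but it removes them from epidermis and hair follicles too, and the lesions may originate there.

Counting pink root nodules can similarly exaggerate bacterial infection in chickpeas given the hormone cytokinin. Treated roots can make uninfected imitations that also turn pink with age. The biology differs, but both mistakes assume that everything selected by a familiar criterion is the intended thing.

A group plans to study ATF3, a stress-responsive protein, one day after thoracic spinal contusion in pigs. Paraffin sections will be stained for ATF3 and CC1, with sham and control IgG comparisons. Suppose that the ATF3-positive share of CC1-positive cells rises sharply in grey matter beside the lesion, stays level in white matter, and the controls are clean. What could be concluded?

Identity here depends on a lone criterion, applied after a perturbation that could bring other cells within it. CC1 does the selecting, as Cre and colour did, and contusion, like cytokinin, may create imitations. Neurons making ATF3 could thus produce an apparent oligodendrocyte response confined to grey matter.

In mice, neurons near a contusion can become CC1-positive within 24 hours, although CC1 remains serviceable in sham grey matter and injured white matter. This is grounds for suspicion in pigs, and clean shams cannot dispel it. The group could report only ATF3 in grey matter cells of unresolved identity, possibly neurons, with no detected rise in white matter. To go further, they should compare CC1 overlap with neuronal NeuN between injured and sham animals, then test whether the rise persists among cells carrying both CC1 and nuclear SOX10.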